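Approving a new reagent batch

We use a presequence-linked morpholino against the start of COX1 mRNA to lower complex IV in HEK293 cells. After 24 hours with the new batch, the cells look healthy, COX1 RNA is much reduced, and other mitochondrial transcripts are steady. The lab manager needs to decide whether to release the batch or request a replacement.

1. Do not reject the batch over this loss. Blocking morpholinos can sharply lower COX1 mRNA in cells without cutting it.
2. Label new proteins under emetine, because RNA responses vary by target and cannot prove silencing.
3. Check selectivity within 48 hours against nuclear and mitochondrial references, since other transcripts dip later.
4. Run an internal-site morpholino, which should spare RNA and synthesis. Check this locally, because labs disagree on whether inhibiting translation lowers this message.
5. Release the batch if COX1 synthesis falls selectively and mitochondrial DNA holds steady, since this supports specific action.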